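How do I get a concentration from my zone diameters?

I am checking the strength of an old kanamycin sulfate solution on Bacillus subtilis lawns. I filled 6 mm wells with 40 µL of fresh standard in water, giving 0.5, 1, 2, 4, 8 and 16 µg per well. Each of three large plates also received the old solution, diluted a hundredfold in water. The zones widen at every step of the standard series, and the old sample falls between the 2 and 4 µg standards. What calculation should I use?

Best answer: Use the ordinary standard curve of squared zone width against log dose.

That curve can mislead with a hydrophobic peptide loaded from an organic solvent, whose zones may peak and then disappear as the dose increases. A small zone could then mean either too little compound or a great deal of it. You have a freely soluble antibiotic in water, and your zones grow throughout the series, so you can go straight to the calculation.

1. Measure each zone in two perpendicular directions and average the readings to get its diameter, D.
2. Convert this to the width of clearing beyond the well edge. For your wells, x = (D − 6)/2, in millimeters.
3. For each plate, plot x² against log10(m), where m is the mass of standard in micrograms. Include all six standards.
4. Fit the line x² = a + b log10(m). Check that the points scatter around it without an obvious bend.
5. Calculate x for the old sample on that same plate, and find its equivalent mass from m = 10^((x² − a)/b). Working within a plate limits the influence of differences in agar depth and lawn density.
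6. Divide that mass by 40 µL to get the concentration loaded. A value in µg/µL is numerically the same in mg/mL.
7. Multiply by 100 to undo your dilution.
8. Report the mean and spread of the three plate estimates. To express the result as a percentage of the labeled strength, divide by the labeled concentration and multiply by 100.

Your sample lies inside the standard range, so the plates you have are enough for this estimate. If a later sample gives a zone larger than the top standard, dilute it further and assay it again, because the line is supported only over the doses you measured.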